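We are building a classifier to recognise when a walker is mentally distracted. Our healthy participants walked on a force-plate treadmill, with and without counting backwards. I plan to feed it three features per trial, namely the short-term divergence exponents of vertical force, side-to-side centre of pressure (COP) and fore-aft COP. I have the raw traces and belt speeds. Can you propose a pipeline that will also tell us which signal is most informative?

Your ranking of signals will depend on where you fit the exponents, so settle that before training anything. Log divergence grows rapidly for around 0.5–0.75 stride in vertical force, 1.5–2 strides in side-to-side COP, and longer yet in fore-aft COP. You cannot infer this from periodicity, as force and fore-aft COP both repeat once per step. With a universal one-stride window, a feature could look weak merely because it includes plateau or omits much of the rise. Use the middle 80% of each curve's height instead.

1. Extract an identical number of strides per recording, for example 150, without filtering. Spline them onto 200 points per stride.
2. Give each channel its own lag, at the first mutual information minimum. Try five embedding dimensions and verify with false nearest neighbours.
3. Build y(t), the average natural log distance between nearest neighbours from separate cycles after t strides. Extend it until it stops climbing, which takes longest for fore-aft COP.
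4. Calculate the fraction risen, f(t) = [y(t) − y(0)]/[max(y) − y(0)], and find when it first hits 0.1 and 0.9. Your feature is the slope of the original y between those times.
5. With labels hidden, examine the fitted lines against the curves. My timings are approximate observations that may differ on your equipment. Where a lengthy shallow tail makes up most of the height, this feature will not represent rapid divergence and should not be used.
6. Train a regularised logistic regression, holding out whole participants, and assess each signal by dropping it. Run this with and without speed, which can be related to the vertical and fore-aft exponents.
7. See whether the ranking survives 15–85% limits and modestly shorter or longer curves.

Better repeatability from this rule is unproven. Save fixed step and stride slopes as well, because those are what you can set beside conventional published values.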